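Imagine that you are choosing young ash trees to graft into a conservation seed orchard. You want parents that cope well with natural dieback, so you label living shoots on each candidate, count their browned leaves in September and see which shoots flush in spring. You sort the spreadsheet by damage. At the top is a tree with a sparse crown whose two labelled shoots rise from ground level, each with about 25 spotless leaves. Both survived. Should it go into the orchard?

Those two shoots cannot earn it a place. Vigorous collar sprouts can stay green and survive the winter even on a highly susceptible tree, so your spreadsheet may be rewarding crown loss. Put shoots with more than 20 leaves in a class of their own. Then rank the candidates again, using ordinary branch shoots and crown condition. We have only limited observations of this sprout advantage, and no proof that it lasts, so plot damage against leaf number in your own material and see whether the cutoff holds.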